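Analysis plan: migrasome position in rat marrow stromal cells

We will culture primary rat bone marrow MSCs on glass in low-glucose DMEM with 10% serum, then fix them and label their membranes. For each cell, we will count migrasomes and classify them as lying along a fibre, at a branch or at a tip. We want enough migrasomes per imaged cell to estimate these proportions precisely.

We will select the coating first, since defaulting to fibronectin may cost us migrasomes. Human marrow MSCs carry more per cell at 24 hours on poly-L-lysine than on fibronectin, laminins, collagen IV or uncoated glass, but rat cells may not follow suit. We will therefore compare poly-L-lysine with fibronectin, each at 5 µg/cm², fixing at about 24 hours and counting at least 50 cells per coating in each of two independent cultures. Any trail, chemoattraction or uptake experiments will use fibronectin. The position analysis will use poly-L-lysine if its count is higher, and fibronectin otherwise.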